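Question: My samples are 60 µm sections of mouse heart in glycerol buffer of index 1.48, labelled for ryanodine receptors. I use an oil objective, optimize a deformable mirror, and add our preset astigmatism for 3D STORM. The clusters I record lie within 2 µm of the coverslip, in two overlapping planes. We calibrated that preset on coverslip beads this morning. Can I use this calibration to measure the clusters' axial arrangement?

Best answer: Yes, use your preset and this morning's curve.

A fixed setting becomes a problem when you focus tens of micrometres into a sample whose refractive index differs from that of the oil. Higher-order spherical aberration then survives correction and makes the spots too round, compressing z. In that situation, you would simulate the point spread function and raise the astigmatism with depth to preserve the calibration curve.

Your clusters, however, are within 2 µm of the glass. The mismatch aberration scales with the distance between the coverslip and the molecule, so the full thickness of the section does not set it. Over such a short path at index 1.48, very little accumulates, and you do not need a table of amplitudes.

Optimize the mirror, add the preset and record both planes. Assign z from the bead curve, correct drift and focal shift as usual, and merge. The routine checks are enough: spots should elongate in perpendicular directions on either side of focus, and clusters seen in both planes should coincide.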